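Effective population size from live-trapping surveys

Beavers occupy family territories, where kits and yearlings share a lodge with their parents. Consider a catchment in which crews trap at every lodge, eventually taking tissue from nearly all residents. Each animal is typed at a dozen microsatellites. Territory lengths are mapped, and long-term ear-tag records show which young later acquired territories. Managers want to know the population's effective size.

Close kin in a territorial population occur both within families and among established neighbours, however the DNA is collected. Thinning should target the first group. Although fewer siblings should theoretically raise a sibship estimate, removal beyond territory scale can lower it, in wolves by a third or more. The mechanism is uncertain and the evidence limited, so beavers need their own calibration.

Take one generation of samples and simulate known relationships to set a first-degree threshold. Discard one animal from each qualifying pair only when they lie within about one mapped territory length. Analyse the remainder by full likelihood in COLONY, with a suitable mating system and a sample comparable in magnitude to Ne. Repeat at shorter and longer distances, listing every estimate and sample size.

Next, use the tagging records to compute Ne = (kN − 1)/(k − 1 + V/k). Here N is the number of territorial adults, while k and V are the mean and variance of territory-winning offspring over completed lifetimes. Prefer the distance that follows this benchmark across periods. Pack count approximates Ne in wolves, but lodge count cannot be assumed to do so.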